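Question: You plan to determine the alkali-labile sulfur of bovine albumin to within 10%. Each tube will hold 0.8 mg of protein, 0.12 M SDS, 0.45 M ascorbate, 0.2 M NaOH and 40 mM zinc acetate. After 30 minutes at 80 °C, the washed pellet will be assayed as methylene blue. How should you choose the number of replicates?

Model answer: Replicates cannot expose the influence of a plentiful additive common to every tube, and sheer quantity can make a minor interference dominant. In mouthwash, for instance, the preservative benzoate weakens the antiseptic that it accompanies, probably by drawing it into clusters.

Here the supposed helper is ascorbate, which strongly suppresses the yield in NaOH at 80 °C by an unknown mechanism. Averaging would give a precise underestimate.

Correct the digest first. Release needs no reductant, so omit ascorbate and use only SDS, 40 mM zinc and 0.2 M trisodium phosphate, which scatters less than NaOH. Heat at 95 °C for 45 minutes, expecting roughly 270 µmol/g. Then estimate the scatter from a pilot, and choose enough replicates to bring the confidence interval within 10%.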